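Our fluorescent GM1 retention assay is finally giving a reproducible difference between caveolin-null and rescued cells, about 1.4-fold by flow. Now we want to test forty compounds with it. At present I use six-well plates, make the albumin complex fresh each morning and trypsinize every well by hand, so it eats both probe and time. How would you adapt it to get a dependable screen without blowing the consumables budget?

Move to 96-well plates and keep flow as the readout, since a plate reader may lose a 1.4-fold difference. Labeling in 50 µL at your current concentration cuts probe use per well about twentyfold. Keep your loading and chase times too, as the difference may depend on hours of lipid excess. That varies between systems, so test any shorter or more dilute labeling in both lines first. Make one batch of albumin complex, freeze single-use aliquots, and check one against fresh.

Using a multichannel, detach with 30 µL trypsin, quench with cold buffer containing a viability dye, and sample directly from the plate. Keep quenching and timing uniform, because serum proteins extract surface probe.

First run a control-only plate, aiming for a Z′ above about 0.4. Then screen null cells at 10 µM in duplicate on two days, with eight vehicle wells per genotype per plate and buffer in the edges. Retest hits by dose response in both lines, including probe-free wells to catch fluorescent compounds.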